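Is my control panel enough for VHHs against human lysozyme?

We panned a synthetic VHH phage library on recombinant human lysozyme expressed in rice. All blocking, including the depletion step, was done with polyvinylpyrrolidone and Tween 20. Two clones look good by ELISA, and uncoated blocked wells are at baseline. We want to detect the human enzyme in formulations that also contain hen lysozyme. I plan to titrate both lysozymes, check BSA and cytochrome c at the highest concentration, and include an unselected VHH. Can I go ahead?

Yes, that panel fits your selection and your samples.

With lysozyme binders, I always look at the blocker first. Milk contains α-lactalbumin, which has the same fold, and clones that bind it can persist despite depletion on milk. Had you used milk, purified bovine α-lactalbumin would be your first control. You used only polyvinylpyrrolidone and Tween, so your blocker contained no lysozyme relative and gives you no reason to add one.

Hen lysozyme deserves the effort because it will actually be in your formulations. Run it over the same dilution series as the human enzyme, keep the orientation and fitting model identical, and quote Kd(hen)/Kd(human) for each VHH. A result around one means no discrimination. If the hen Kd lies above your top concentration, say that the ratio is approximate.

BSA will reveal general stickiness, and cytochrome c is a sensible charge control because it is basic, like lysozyme. Run the unselected VHH against all four proteins so you can see whether the framework contributes any binding.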